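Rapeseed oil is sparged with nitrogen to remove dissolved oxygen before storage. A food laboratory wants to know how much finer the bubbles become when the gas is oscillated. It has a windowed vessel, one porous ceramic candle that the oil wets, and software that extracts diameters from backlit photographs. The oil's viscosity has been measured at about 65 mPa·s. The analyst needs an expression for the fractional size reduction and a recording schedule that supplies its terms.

A bubble's size depends partly on the opening it grows from. Oscillating gas can reverse briefly in each cycle, which probably draws a wetting liquid into the pores and narrows them. If viscous liquid stays there, steady gas will go on making smaller bubbles.

There are thus three number-mean diameters: S before any oscillation, O during it, and P under steady flow afterward. Define the true reduction as R = 1 − O/S and the carryover as C = 1 − P/S.

Alternating the modes, or warming up with the oscillator, puts P in place of S. Since O = S(1 − R) and P = S(1 − C), the apparent reduction is

1 − O/P = (R − C)/(1 − C).

Positive carryover makes this less than R. In viscous, wetting liquids, allow for C of roughly 0.25 to 0.45. Taking R = 0.6 and C = 0.4 for illustration gives an apparent reduction of just one third. Pausing is unreliable, because C may stay above zero for half an hour or until the candle is dried.

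It follows that S must be measured completely first.

1. Assemble the vessel with a clean, dry candle, and keep it isolated during oscillator tuning.
2. Stabilize under steady nitrogen and take every photograph for S, over a span similar to that planned for O.
3. Oscillate at matching mean outlet flow, stabilize and measure O. Because the order is fixed, require S − O to stand well clear of the drift extrapolated from step 2.
4. Optionally, track P against time for well beyond thirty minutes, never using it for the baseline or drift. Recovery requires both its mean and its histogram to agree with the original within scatter.
5. For each independent replicate, drain, clean and dry the vessel and candle, and verify S again. Photographs from one fill belong to one run.

The range for C rests on sparse evidence and cannot be inferred for this oil from viscosity alone. Step 4, alongside a separate fill that is never oscillated, tests it directly.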